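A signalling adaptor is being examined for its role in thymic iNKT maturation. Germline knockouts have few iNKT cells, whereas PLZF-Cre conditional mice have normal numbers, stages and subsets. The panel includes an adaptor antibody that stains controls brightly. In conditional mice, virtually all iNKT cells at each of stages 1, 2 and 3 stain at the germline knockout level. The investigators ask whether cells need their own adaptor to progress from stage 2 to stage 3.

Question 1. When can normal counts with this driver conceal a requirement?

They can do so when excision is slow or partial, or protein persists, so that cells still carry it through the step being tested.

Question 2. Does that apply here?

It does not. The adaptor is already at background in virtually every cell by stage 1, well ahead of the transition.

Question 3. What should the investigators conclude?

They can read the counts in the ordinary way. Cells do not need their own adaptor for this transition, and the germline defect probably arises earlier or through another cell type.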